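A synthetic chemist would naturally assume that hydrochloric acid, added to remove a protecting group, will do only that. But some electron-rich rings also lose their bromine or trade it for chlorine, probably because acid makes bromination reversible. The impurity is similar enough to escape routine proton NMR.

Structural biologists place similar trust in an enzyme that adds phosphate to a chosen peptide. It probably also marks the linker joining that peptide to a partner protein, and in a blurry map the bound linker can pass for the peptide. Each reagent has a wider reach than its job description.

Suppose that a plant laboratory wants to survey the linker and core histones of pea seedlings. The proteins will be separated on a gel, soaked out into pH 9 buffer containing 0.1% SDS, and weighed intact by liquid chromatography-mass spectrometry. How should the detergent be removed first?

Detergent removal is another supposedly single-purpose step whose by-products could be taken for the real thing. The usual agent is acetone, which in base probably condenses into compounds that bind protein. With purified histones eluted this way, it produces extra peaks at intervals of 98 Da, the counterparts of the altered ring and linker. It can also leave the linker histone H1 undetectable. The evidence is limited, so for peas this is a suspicion, but the survey could invent some forms while missing a whole family.

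Working cold or fast is an unreliable safeguard. Start instead with trichloroacetic acid at about 25% for 30 minutes on ice, spin, and use cold acetone only to wash the acidified pellet twice. Dry it thoroughly before redissolving. Then compare purified pea histones before and after the whole procedure: H1 should remain, and no new +98 Da series should appear.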